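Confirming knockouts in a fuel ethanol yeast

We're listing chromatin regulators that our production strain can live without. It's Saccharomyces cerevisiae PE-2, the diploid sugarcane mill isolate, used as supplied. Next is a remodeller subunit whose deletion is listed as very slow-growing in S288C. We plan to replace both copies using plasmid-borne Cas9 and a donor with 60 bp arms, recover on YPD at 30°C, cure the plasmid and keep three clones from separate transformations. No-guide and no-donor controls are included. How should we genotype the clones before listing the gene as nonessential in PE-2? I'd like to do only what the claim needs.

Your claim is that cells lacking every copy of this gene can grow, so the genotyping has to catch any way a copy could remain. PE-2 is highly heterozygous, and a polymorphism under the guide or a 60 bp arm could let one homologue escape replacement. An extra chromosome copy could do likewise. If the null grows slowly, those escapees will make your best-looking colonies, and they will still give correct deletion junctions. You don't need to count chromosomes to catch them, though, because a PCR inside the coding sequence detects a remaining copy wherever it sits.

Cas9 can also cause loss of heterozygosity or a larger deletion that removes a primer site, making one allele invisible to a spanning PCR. The internal PCR covers the hidden allele, but would a clone that had lost heterozygosity still be the strain your claim is about? Such tracts can span a chromosome arm and make many variants homozygous at once. Since this deletion is already very harmful in S288C, there is a risk that PE-2 survives it only with one such combination. Every transformation applies the same cut and the same selection, so three independent clones could all be altered alike.

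The claim therefore needs genome sequences of the PCR-confirmed nulls and their immediate parent, with a harmless edit made by the same method to show what the procedure alone does. Compare allele fractions at the parent's heterozygous sites, because read depth stays normal when one homologue is copied over the other. Long homozygous tracts in every null would leave essentiality in PE-2 unresolved, and a shared haplotype without similar loss in the control would suggest selection. If heterozygosity is retained and nothing else looks suspect, list the gene as nonessential on YPD at 30°C.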